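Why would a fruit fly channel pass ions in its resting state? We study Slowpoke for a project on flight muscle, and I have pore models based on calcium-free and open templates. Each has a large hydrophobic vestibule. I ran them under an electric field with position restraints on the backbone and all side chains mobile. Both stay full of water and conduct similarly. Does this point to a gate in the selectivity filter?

Those runs cannot locate the gate, because your setup may have disabled one in the vestibule. Water can withdraw from a hydrophobic space after the surrounding helices shift a little closer. Side-chain motion cannot substitute for that shift, so fixed backbones favour a wet, conducting pore.

Take both hydrated models and delete every protein position restraint. Give them 200 ns or more with the field off, waiting for water counts and helix geometry to stop changing. Then collect five to ten independent microsecond runs apiece, still unrestrained, at 300 mV in 1 M KCl. Convert net crossings to current with I = Ne/t.

Look for substantially less water together with substantially less current than in the open model. The vestibule need not empty. Make sure any contraction is slight, recurs across runs, spares the open model and preserves the tetramer. Check for lipid tails too, since they can dry even an open pore.

This behaviour is documented in few channels, so test it by comparing your restrained and released runs. Even clear drying would not exclude additional filter gating.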